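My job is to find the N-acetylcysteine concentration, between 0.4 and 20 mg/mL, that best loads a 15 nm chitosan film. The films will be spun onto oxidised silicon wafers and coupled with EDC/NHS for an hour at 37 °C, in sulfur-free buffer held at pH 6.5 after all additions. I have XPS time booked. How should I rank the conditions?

Acid dissolving the chitosan is the obvious fear, but the complete mixture will be held at pH 6.5. Ranking by sulfur would mean crediting a whole signal to one product, which misleads if a competing reaction also leaves sulfur behind. On gold, one does. Surplus thiol seems to displace films this thin by bonding to the metal, so the highest sulfur can mark a stripped coating.

That competition requires a support that binds thiols. Mine presents silicon oxide, which doesn't under these conditions, so the reagent has no such foothold beneath the film.

Sulfur will do, then. I'll run the series with the usual controls lacking thiol or EDC/NHS, rinse thoroughly, and take the lowest concentration at which sulfur above the controls levels off.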